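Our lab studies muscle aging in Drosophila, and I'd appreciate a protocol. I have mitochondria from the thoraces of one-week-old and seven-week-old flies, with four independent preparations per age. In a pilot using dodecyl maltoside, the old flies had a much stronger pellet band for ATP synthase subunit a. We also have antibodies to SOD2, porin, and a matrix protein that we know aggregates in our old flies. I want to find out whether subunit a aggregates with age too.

Build the experiment around sonicating half of each extract before centrifugation. Subunit a is very hydrophobic and sits within the inner membrane. Detergent alone can leave such a protein in material that sediments but disperses readily, and four replicates would reproduce that just as faithfully as true aggregation. The paired comparison can reverse your answer.

Start by suspending young and old mitochondria at the same protein concentration, about 1 mg/mL, in buffered saline with protease inhibitors and 1.5% dodecyl maltoside. After 30 minutes on ice, set aside input and divide each extract equally. Leave one portion on ice. Sonicate the other, still in detergent, with eight 5-second bursts, keeping it cold and free of foam. Doing this after the pellet is in denaturant would tell you nothing about what should have sedimented.

Centrifuge all portions at 20,000 × g for 15 minutes at 4°C and collect the supernatants. Give the pellets two PBS washes, then add buffered 8 M urea with 1% SDS to the volume each portion had before spinning. Agitate vigorously for an hour and blot equal volumes. The insoluble share is pellet/(pellet + supernatant). The two signals should account for the input, and total subunit a needs its own graph because it may decline with age.

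Support for this approach is slim and may not carry over to flight muscle, so tune it on spare material first. Your aggregating matrix protein should remain in the old flies' pellet, while SOD2 and porin should be extracted. Within those limits, raise the number of bursts until the subunit a share stops changing.

An age difference that withstands sonication supports aggregation. One that vanishes while the matrix aggregate remains should be described as detergent-insoluble but sonication-sensitive. Either fragile aggregates or incompletely dissolved membranes could produce that outcome, so present both measurements. Keep using gentle extraction for any native gels of ATP synthase.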